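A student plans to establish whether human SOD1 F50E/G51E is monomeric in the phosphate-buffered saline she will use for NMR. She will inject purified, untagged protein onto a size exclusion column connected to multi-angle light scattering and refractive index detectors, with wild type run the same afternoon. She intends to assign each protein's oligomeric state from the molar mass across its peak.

Question 1. When does F50E/G51E give a misleading result, and is this such a case?

Trouble arises when the protein is overexpressed in cells and its presence in a detergent pellet is credited to a co-expressed mutant. The untagged monomer alone becomes about as insoluble as A4V by 48 hours, even though its fluorescent fusions look soluble. That experiment needs the construct fractionated alone beside wild type and an aggregating standard. This student, however, is measuring the mass of purified protein directly in solution. No cell pellet is being interpreted as recruitment, so her usual reading is sound.

Question 2. How should she make the measurement?

She should equilibrate the column in filtered buffer until both detector baselines are steady. A standard such as bovine serum albumin lets her normalize the scattering detectors, align the signals and correct for band broadening. She then clarifies both samples and injects them at matched concentrations. The refractive index signal supplies concentration, using a refractive index increment of about 0.185 mL/g. For a protein this small, excess scattering is proportional to concentration times molar mass, so the two signals give the mass in each slice of the peak. She should check sample recovery, confirm that the mass is level across the peak, and repeat at a higher loading to look for self-association.

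Question 3. What result would justify calling the protein a monomer?

A human SOD1 subunit is about 16 kDa, so the wild-type dimer should be near 32 kDa. A mutant peak near the subunit mass at both loadings identifies a monomer in that buffer over the concentrations examined. A mass that climbs with loading would suggest self-association. Cell fractionation would add nothing to this assignment. She should run the two proteins as planned and report their oligomeric states from the measured masses.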